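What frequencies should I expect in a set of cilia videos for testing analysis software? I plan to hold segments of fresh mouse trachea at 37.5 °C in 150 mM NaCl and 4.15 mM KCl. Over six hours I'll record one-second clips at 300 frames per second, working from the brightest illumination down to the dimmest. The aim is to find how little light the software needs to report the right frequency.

**Best answer:** You will be stepping through a setting in one direction while a live sample ages. Excised tissue can alter its rate as the hours pass, and in any ordered series that alteration masquerades as an effect of the setting. Your dimmest clips will come from your oldest tissue.

In those two salts, expect the low to middle twenties in hertz for about two hours, falling to roughly 17 Hz by six. The software would correctly report slower beating, and you would conclude that it underestimates in poor light.

Add 10 mM glucose, or 1.80 g of anhydrous D-glucose per liter. With that single addition, mouse trachea sustains its frequency for twelve hours, and needs no added calcium, magnesium or buffer. It still won't supply one right answer all day, because frequency now goes up by about a third, through a mechanism nobody has identified. So shuffle the light levels, and pair every dim clip with a bright reference clip of the same field taken immediately before or after it.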